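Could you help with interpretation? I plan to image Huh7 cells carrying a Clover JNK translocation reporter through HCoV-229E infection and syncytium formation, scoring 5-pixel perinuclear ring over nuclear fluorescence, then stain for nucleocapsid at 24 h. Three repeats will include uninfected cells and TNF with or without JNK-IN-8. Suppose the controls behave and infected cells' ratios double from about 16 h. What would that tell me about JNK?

The reporter leaves the nucleus when JNK phosphorylates it, weakening its import signal and strengthening its export signal. A rising ring-to-nucleus ratio therefore reports JNK activity relative to opposing phosphatases, provided that transport and image measurement remain comparable. A TNF response blocked by JNK-IN-8 establishes this relationship in uninfected cells, leaving the question of whether infection could mimic it.

Fusion is the obvious candidate. However, the reporter shuttles within minutes, and each nucleus sets its concentration ratio through import and export rates. Pooling cytoplasm, or diluting the reporter into a dimmer neighbour, changes both compartments together once they equilibrate. Geometry can matter more, since rounding thickens the perinuclear cytoplasm, while clustered nuclei can intrude into each other's rings. That intrusion pushes the ratio towards one. These effects could distort individual cells considerably, but a sustained doubling across infected cells would require widespread distortion, which should be visible in the images. A rise in still-flat, unfused infected cells, with real nuclear dimming, would exclude this explanation.

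Infection could also disturb nuclear transport or make dying nuclei leaky. Leakage would drive the ratio towards equal concentrations, without producing nuclear exclusion, and should accompany obvious deterioration. A selective import defect is possible, but HCoV-229E lacks the ORF6 import blocker of the SARS viruses. Stress kinase activation during heavy viral replication is the more economical explanation.

The likeliest reading is therefore that JNK becomes active in infected cells from about 16 hours, well after entry and during established replication. The doubling does not mean twice the kinase activity, because the reporter is nonlinear, and it does not show that JNK drives replication or fusion. Adding JNK-IN-8 to infected wells after the ratio rises would be a useful confirmation, since reversal would establish JNK dependence without suppressing the earlier infection.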